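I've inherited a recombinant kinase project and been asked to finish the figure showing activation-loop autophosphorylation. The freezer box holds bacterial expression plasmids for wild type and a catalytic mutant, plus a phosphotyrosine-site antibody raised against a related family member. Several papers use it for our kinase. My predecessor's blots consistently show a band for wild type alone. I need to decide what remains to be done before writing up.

First I need to change the target tyrosine to phenylalanine and see whether the antibody still binds. The catalytic mutant can't answer that, because it removes every autophosphorylation at once. More repeats would have the same gap, and the papers don't close it. The phospho-HIPK2 (Tyr361) antibody has both precedent and sequence similarity behind its use for DYRK1A Tyr321, yet it recognizes the Y321F protein from bacteria. That is only qualitative evidence about another kinase, so I'll have to check mine.

I'll grow all three constructs side by side and run equal amounts together. Along with our antibody, I'll try other candidates and a general phosphotyrosine antibody. Even one sold for our exact protein might work poorly, so the blots will decide.

I'll also measure total recombinant protein. With the catalytic mutant as background, I'll divide each corrected phospho-signal by that total, leaving out any lane where the protein is barely detectable.

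If the phenylalanine mutant keeps a band, I can't call the antibody site-specific. Nor can I take that band away from wild type and call the remainder occupancy, since changing the loop may change how much the enzyme phosphorylates everything else.

If the band goes, I need to see autophosphorylation surviving at other sites, which is where the general antibody helps. If it survives, I can name the residue for this protein in this host. If it doesn't, I may just have killed the enzyme. Since the figure is about the residue, an unclear outcome means sending protein for tandem mass spectrometry.

What can I write today? Provided loading was equal, the old blots show tyrosine autophosphorylation, and therefore folding into an active form. I'll identify the antibody, say it leaves the position undetermined, and credit any independent mapping in a separate sentence.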